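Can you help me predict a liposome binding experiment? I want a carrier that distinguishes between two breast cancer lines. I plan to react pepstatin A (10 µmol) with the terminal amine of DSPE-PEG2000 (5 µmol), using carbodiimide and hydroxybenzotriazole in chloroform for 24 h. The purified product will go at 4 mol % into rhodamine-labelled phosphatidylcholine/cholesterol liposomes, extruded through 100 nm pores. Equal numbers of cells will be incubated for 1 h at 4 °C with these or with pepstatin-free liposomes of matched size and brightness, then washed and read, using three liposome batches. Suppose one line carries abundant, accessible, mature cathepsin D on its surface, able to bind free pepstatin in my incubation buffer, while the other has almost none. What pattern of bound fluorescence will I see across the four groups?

My first question is whether pepstatin survives being tethered. Carbodiimide coupling needs a carboxyl group that the ligand can spare. Pepstatin has just one, at its C-terminus, while its key contact with the catalytic aspartates is the central statine hydroxyl. The same carboxyl is used to make pepstatin affinity resins that capture cathepsin D, and PEG2000 provides a long, flexible spacer. Some affinity may be lost, but I estimate a few thousand ligands per liposome at 4 mol %, so the loss would have to be severe to abolish binding.

Next I wonder about pH, since pepstatin binds best in acid. However, your surface enzyme is mature, accessible and able to bind it in this buffer, which removes that concern. Pepstatin's hydrophobicity might add some stickiness, but that should affect both lines and is unlikely to swamp an abundant target.

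I therefore expect one bright group: pepstatin liposomes on the cathepsin D-rich line. The same liposomes on the other line, and pepstatin-free liposomes on both, should stay near background. At 4 °C, the signal will mainly represent surface binding. Excess free pepstatin should pull the bright group towards the other three, confirming active-site recognition.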